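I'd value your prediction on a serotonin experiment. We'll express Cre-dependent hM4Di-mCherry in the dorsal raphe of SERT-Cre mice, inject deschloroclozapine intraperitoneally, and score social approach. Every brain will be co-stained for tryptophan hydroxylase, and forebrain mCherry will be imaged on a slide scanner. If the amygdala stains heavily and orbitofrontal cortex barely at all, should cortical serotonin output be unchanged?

Expression in the wrong cell type is the familiar concern, but your co-stain will check that.

I'd look harder at using a receptor's label to trace the cells that make it. Cells can stock their branches unequally, and turning down the cell body can reduce output even from poorly stocked ones. Your transduced raphe neurons might reach the cortex invisibly, so you could assign a social effect to the amygdala when the inhibition was broader.

Weak fusion staining doesn't establish that a projection escapes a systemic ligand. In midbrain dopamine neurons, this fusion can show less territory than unfused mCherry even with antibodies, probably owing to trafficking. Whether that holds in the raphe needs testing, so I wouldn't predict unchanged output yet.

Add Cre-dependent soluble GFP to a pilot group, confirm that it labels the same cell bodies, and compare both labels in both targets. Abundant cortical GFP fibers would make that output a candidate for inhibition. To call it unchanged, measure cortical serotonin release with and without the ligand.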